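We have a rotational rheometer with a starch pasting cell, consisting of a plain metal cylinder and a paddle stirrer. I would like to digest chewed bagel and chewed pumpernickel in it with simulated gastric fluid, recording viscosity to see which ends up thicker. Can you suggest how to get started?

Check mixing before trusting a curve. In the Rapid Visco Analyser, the paddle drags chewed cereal around the smooth cup. That is reported only in passing, and your cell may differ, so stop a pilot of each bread early and look for a lump on the stirrer.

In that analyser, three evenly spaced vertical wall strips, 1 × 1 × 50 mm, give mixing with about 1 mm of paddle clearance. If either bread drags, try similar baffles, verify clearance and mixing, then compare both breads in that cell at fixed settings. Otherwise, keep your cell unmodified.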